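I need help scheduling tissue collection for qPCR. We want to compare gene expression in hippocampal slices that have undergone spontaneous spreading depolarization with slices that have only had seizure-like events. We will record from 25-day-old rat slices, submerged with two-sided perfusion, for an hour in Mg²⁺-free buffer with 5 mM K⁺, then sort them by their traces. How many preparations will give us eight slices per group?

Switch species before scheduling, because your depolarization group may never fill. Although this buffer makes young rat slices hyperexcitable, under submersion about 75% seize and hardly any undergo spreading depolarization.

Use mice for both groups. Expect depolarization in about 80% of slices with your perfusion, versus 20% with top-only flow. The seizure-only group then becomes the scarce one, at no more than about a fifth of slices, so budget at least 8/0.2, or 40 slices, divided by your yield per animal. These rates are provisional, so revise the schedule after your first preparations.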